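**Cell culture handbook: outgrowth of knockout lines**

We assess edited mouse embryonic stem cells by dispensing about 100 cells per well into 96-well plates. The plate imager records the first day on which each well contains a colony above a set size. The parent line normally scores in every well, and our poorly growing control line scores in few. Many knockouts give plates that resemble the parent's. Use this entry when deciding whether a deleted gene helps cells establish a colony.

The customary approach is to compare lines at one seeding number that always works, but this favors a finding of no effect. A well needs only one successful founder, so a line that establishes half as often can still fill the plate. Neither consistent repeats nor detection of the poorly growing control excludes this.

1. **Dilute the parent in threefold steps until some wells stay negative.** This is the essential step, because only failures show that cell number has become limiting. If many parent wells already fail, further dilution is unlikely to help.

2. **Seed every line at two levels.** Use the number giving about 90–95% positive parent wells and three times that number, with over 50 wells per group. The lower level exposes mild defects, and the higher helps grade them. These targets are provisional, so check them on a pilot plate.

3. **Calculate the sampling noise and accept it.** With a mean of m cells, the coefficient of variation is 1/√m and the fraction receiving none is exp(−m). At ten cells, these are 32% and under 0.01%. At three cells, 5% of wells start empty, which could itself explain the negatives.

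4. **Keep imaging well beyond the normal finish.** Wells with fewer founders tend to score later, and stopping early confuses delay with failure.

5. **Compare each knockout with the concurrent parent at each level.** Use a log-rank test, censoring negative wells at the last image. Report timing and the final positive fraction, since either can change.

6. **Verify viable counts and repeat from independent cultures.** Slight underseeding resembles a defect near the threshold. Where possible, restore the gene to confirm the cause.

7. **Match the claim to the levels tested.** Impairment at both suggests a larger role than impairment at the lower alone. If all parent wells scored, record "no difference detected at this seeding number" and go lower before calling the gene unnecessary.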